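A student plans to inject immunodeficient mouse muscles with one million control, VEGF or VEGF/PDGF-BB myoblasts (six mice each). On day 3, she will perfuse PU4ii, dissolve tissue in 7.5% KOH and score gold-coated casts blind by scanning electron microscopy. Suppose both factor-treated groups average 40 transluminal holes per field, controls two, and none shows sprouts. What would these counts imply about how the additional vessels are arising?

Consider what an endothelial cell beside the graft experiences. Over the first day or so, myoblasts begin supplying abundant VEGF to the surrounding matrix. A steep gradient would invite the cell to lead a sprout, whereas strong, widespread stimulation favours proliferation within the wall and enlargement of the vessel. By day 3, opposing walls can meet to form pillars across that widened lumen. Resin flows around them and hardens far faster than the vessel can remodel, and KOH then removes the tissue, leaving a hole wherever a pillar stood.

A cell at a sprout tip could escape this record, since it has no lumen to fill. However, the stalk cells behind it soon open a lumen connected to the parent vessel, which casts as a tapering, blind-ended projection. For sprouting to be the main process, nearly every sprout in twelve treated mice would have to be unlumenised or unfilled at once. Some very young sprouts could be missed, but wholesale concealment is unlikely, and it would not explain a twentyfold rise in holes.

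Could the holes be filling defects, or gaps between ordinary capillaries? Controls undergo the same injection and casting and show only two per field. Enlarged vessels offer more surface to score, but hardly enough to account for twentyfold. Small, smooth-edged holes passing through well-filled vessels are also distinguishable from ragged defects and larger capillary loops.

The counts therefore indicate that the additional vessels are arising mainly by intussusception, with existing vessels being split by transluminal pillars. The equal counts suggest that PDGF-BB does not change this initial route or noticeably alter pillar abundance at day 3, although it could affect later maturation. She can reasonably report splitting as the predominant mechanism at this stage. Endothelial staining for tip cells would be needed only to claim that sprouting is entirely absent.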